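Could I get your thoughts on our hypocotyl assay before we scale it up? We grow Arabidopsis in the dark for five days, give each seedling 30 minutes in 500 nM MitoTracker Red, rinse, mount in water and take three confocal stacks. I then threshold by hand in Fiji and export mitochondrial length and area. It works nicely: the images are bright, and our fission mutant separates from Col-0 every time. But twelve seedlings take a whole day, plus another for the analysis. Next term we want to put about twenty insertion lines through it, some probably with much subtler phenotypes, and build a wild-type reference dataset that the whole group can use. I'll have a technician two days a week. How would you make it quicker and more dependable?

I would keep the dye for the screen, but build the wild-type reference from unstained mitochondrial GFP seedlings. MitoTracker Red can make Arabidopsis mitochondria look longer, and reproducible results cannot reveal a bias that every sample shares.

Replace hand thresholding, because it costs a day and can hide or create subtle differences. Write one Fiji macro for background subtraction, automatic thresholding and measurement, saving overlays for inspection. Validate it on your existing Col-0 and mutant stacks, then freeze the settings. Try ilastik if uneven staining defeats it.

Have your technician stain small batches in mesh baskets while imaging the previous batch, keeping the time since rinsing constant. Mount several seedlings per slide with spacers, and take short epidermal stacks at one hypocotyl position. Two stacks each from more seedlings will usually be a better use of time.

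Code the genotypes and include Col-0 and the fission mutant in every session. Start with eight to ten seedlings per line across three sowings, adjusting for your observed variance. Analyse seedling averages with session as a block.

Order the GFP line now, as it also removes staining and dependence on membrane potential. The bias under your protocol is uncertain, so compare stained and mock-stained seedlings in the GFP channel. Test 100 and 200 nM and shorter staining too, aiming for a shift smaller than the phenotypes you seek. Crossing all twenty lines would take months, so cross only the hits to confirm them without dye, watching for 35S silencing in insertion backgrounds. Keep dye and GFP datasets separate, each with its own concurrent controls.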